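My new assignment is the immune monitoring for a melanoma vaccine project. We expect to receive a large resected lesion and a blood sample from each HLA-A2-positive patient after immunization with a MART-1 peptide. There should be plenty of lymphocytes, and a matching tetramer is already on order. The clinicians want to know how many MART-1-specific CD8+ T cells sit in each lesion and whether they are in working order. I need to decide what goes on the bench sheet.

My first thought is to divide cytokine producers by tetramer binders, but that assumes tetramer finds all the specific cells. It doesn't in mouse B16-F10 tumors after DCT vaccination, where it finds fewer than IFN-γ staining and the ratio disguises responders that are really weak. I can't assume the same gap in patients. With cells to spare, though, I should measure both ways and keep my assessment of function independent of tetramer.

First, I'll portion each lesion digest and blood preparation for tetramer staining, peptide stimulation and a control without peptide. I'll borrow the mouse conditions as a starting point, using 1 µg/mL peptide for five hours with brefeldin A going in at one hour. CD107a antibody will be in the cultures from the start, and IFN-γ and TNF-α will be stained after fixation and permeabilization.

Next comes gating. Activated cells can lose surface CD3 and CD8, so I'll keep the dim events. I'll deduct the control's IFN-γ signal and record the result per live CD8+ T cell, as I will for tetramer. Neither number is the true total, and even agreement wouldn't show that the two stains see the same cells.

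Then comes the part that answers the question about working order. Looking only at IFN-γ-positive cells, I'll ask how bright they are, how many also make TNF-α, and how many have degranulated, comparing lesion with blood. I won't have spleen, and mouse blood responders make less cytokine than splenic ones, so I'll describe results specifically as relative to blood.

Last, I'll set up a tenfold peptide series for both tissues, express each point as a fraction of that sample's 1 µg/mL value, and make sure the top of the curve is flat.

Each patient's report will carry two counts, the three per-cell comparisons and the sensitivity curves, and I'll base any finding of impairment on those comparisons and curves.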